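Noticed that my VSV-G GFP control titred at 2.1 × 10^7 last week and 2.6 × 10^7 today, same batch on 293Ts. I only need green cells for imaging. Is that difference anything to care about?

No, that difference is nothing to care about. The two titres are only about 24% apart, and repeat titrations of one batch often differ by up to twofold through small changes in cell number, pipetting and gating. Call it roughly 2 × 10^7 transducing units per mL and carry on.

For imaging 293Ts, an MOI of about 3 should turn most of them green. That is around 15 µL per 100,000 cells, assuming your titres are per mL. If you're using another cell type, try 5, 15 and 50 µL and keep whichever well looks bright and healthy, since the 293T titre is only a guide there. Polybrene at 4 to 8 µg/mL helps if the cells tolerate it. Change the medium the next morning and image at about 72 hours.

Keep the remaining stock in single-use aliquots at −80 °C, as repeated thawing can cost you titre.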